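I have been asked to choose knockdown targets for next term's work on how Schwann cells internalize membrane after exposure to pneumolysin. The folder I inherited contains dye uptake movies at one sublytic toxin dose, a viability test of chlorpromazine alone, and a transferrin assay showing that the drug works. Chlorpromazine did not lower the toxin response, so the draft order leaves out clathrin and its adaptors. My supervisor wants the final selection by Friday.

The whole order rests on one negative result, so I need to know what state those cells were in. Nothing in the folder measures membrane integrity with drug and toxin present together. Chlorpromazine can sensitize cells to pneumolysin, and its inhibition can disappear as injury increases. Perhaps dye leaks in, or repair drives extra uptake. The explanation is unsettled, and I cannot assume that Schwann cells behave this way, but neither existing control would have shown it. I could spend a term on the wrong genes.

First I will repeat the current dose alongside a half, a quarter and an eighth of it, with parallel vehicle, drug, toxin and combination wells. While uptake is running, I will count propidium iodide-positive cells over total cells in all of them. This is the work to finish before Friday.

I need a dose that visibly stimulates uptake, keeps positives under roughly 5%, and shows no extra injury from chlorpromazine. If the drug sensitizes, I will go lower and compare at matched cytotoxicity. If stimulation runs out first, I need a different inhibitor.

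For usable doses, I will calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin, where F is fluorescence. Drug-only wells supply the denominator for the combination. Then I will compare areas under R(t) within each run.

I should also reconfirm the transferrin block and try dynasore and potassium depletion, each with its own injury counts.

If inhibition emerges in intact cells, clathrin goes back on the order as a candidate, though still unproven. If several working perturbations fail across doses without damage, I can justify prioritizing other routes. Either choice concerns membrane uptake only, since the toxin may enter differently. Until I have those results, I have no grounds for dropping clathrin.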